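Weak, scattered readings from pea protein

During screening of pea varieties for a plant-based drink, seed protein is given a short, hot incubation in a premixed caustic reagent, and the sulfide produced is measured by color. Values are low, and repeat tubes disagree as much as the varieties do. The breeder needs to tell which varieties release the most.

Check the premix for ascorbate and remake it without any. This additive can severely depress recovery in hot NaOH, and the reaction works with no reductant. To lessen scatter, switch the base to trisodium phosphate at 0.2 M final. The only other additions should be SDS at 0.12 M and zinc acetate near 40 mM, which must be there during heating to retain sulfide. Extend incubation to 45 minutes at 95 °C in capped, shaken tubes. That timing comes from albumin, so verify the plateau for pea protein.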